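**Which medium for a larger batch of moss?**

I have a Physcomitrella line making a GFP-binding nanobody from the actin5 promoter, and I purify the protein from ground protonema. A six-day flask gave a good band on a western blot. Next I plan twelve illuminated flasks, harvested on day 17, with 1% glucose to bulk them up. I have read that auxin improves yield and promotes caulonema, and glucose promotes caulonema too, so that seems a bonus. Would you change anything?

**Best answer**

Leave out the glucose. By day 17 it could cost you nine-tenths of your nanobody per gram, with little or no extra moss in return. Sucrose can be just as damaging. Although sugar and auxin both induce caulonema, they push product in opposite directions, and a first-week blot can miss the loss.

Inoculate about 100 mg dry weight per litre into sugar-free Knop medium with microelements and 1 g/L MES, pH 5.5, and keep the lights on. Give half your flasks 10 µM 1-naphthaleneacetic acid early, say on day 3, and leave the rest untreated. This auxin can raise product per gram severalfold.

Follow biomass, nitrate and tissue nanobody in at least three flasks per group through day 17. Multiply nanobody per gram of fresh weight by harvested fresh weight, since auxin may reduce growth, and choose the treatment and day with the highest total.

The sugar evidence rests on one line and one protein. To check yours, run three extra flasks with glucose alongside the untreated ones for all 17 days.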